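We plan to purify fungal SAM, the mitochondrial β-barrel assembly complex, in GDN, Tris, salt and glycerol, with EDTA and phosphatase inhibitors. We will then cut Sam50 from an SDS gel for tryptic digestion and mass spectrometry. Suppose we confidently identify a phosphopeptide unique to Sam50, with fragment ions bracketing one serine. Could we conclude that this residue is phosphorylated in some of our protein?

The usual objection is that the phosphate might sit on a nearby residue, but bracketing ions would settle that.

You are also extracting a membrane complex into plain buffer, where exposed surfaces can bind copies together artificially. SAM forms inverted, open-gated dimers under such conditions, which is why cryo-EM preparations benefit from 200 mM arginine between solubilization and affinity elution. To mislead you, however, pairing has to affect the property being measured, such as shape or particle size.

Your complexes may well pair, but you are asking about a covalent modification. Contact between barrel edges cannot attach a phosphate, and denaturation and digestion give the same peptide whether it came from a monomer or a dimer.

So yes, the conclusion would hold. Keep your buffers as planned, digest the band, and report the site with its annotated spectrum.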